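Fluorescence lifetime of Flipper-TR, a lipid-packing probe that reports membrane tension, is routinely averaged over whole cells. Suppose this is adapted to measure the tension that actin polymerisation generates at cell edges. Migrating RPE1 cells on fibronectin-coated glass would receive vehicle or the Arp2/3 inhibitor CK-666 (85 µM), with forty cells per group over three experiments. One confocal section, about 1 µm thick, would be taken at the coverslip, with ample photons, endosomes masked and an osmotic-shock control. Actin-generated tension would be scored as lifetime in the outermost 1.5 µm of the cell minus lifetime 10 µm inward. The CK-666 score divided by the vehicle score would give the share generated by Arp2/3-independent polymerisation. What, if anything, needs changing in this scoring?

What I actually record is a photon-weighted lifetime from all labelled membrane in the section. Ample photons deal with fitting noise, masking deals with endosomes, and osmotic shock shows that the probe responds to tension. None of these tells me that my two regions would read the same without polymerisation, which the ratio assumes.

Am I sampling the same membrane in both places? A lamellipodium is roughly 0.2 µm thick, so a 1 µm section includes its upper and lower membranes. Ten micrometres inward, the cell is likely to be thick enough that I mostly see the lower one. Adherent and free membranes can differ in composition and packing. If the upper membrane read just 0.2 ns longer, an equal mixture would give an edge score of about 0.1 ns with no edge-to-interior gradient in either surface. That is comparable to the signal I am looking for.

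Would division cancel this? An additive offset does not cancel. With an offset of 0.1 ns and a real contribution of 0.1 ns, abolishing the real part would still suggest that 50% was Arp2/3-independent. Worse, CK-666 suppresses lamellipodia and changes edge thickness, so the offset itself may change. More cells would only make that bias more precise.

Could I subtract a polymerisation-arrested baseline? That would test the assumed zero, but the edge may retract or thicken, so it only helps where geometry is preserved. Optical sectioning cannot separate the two lamellipodial membranes either.

So I would drop the ratio as a share and report edge-minus-interior lifetime as a packing contrast. To attribute any of it to polymerisation, I would score the change in each group upon acute polymerisation arrest, using z-stacks to retain only cells whose shape remains comparable in both regions.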